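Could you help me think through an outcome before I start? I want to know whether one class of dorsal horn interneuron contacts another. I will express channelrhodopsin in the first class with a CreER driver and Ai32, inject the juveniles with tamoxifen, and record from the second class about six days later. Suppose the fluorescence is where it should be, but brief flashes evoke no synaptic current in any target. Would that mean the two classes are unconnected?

No, because fluorescent cells may not fire. In Nos1-CreER;Ai32 dorsal horn neurons, responses to modest light are tiny and subthreshold a week after tamoxifen and much larger at three weeks. Your driver could have the same problem, on its own schedule.

Allow about three weeks, then patch labelled cells and confirm that they spike in your preparation under your mapping light. Next, test targets with ten 5 ms pulses at 0.1 Hz, verifying apparently direct responses with tetrodotoxin plus 4-aminopyridine. Count silent targets as evidence only once you know the presynaptic cells fire.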